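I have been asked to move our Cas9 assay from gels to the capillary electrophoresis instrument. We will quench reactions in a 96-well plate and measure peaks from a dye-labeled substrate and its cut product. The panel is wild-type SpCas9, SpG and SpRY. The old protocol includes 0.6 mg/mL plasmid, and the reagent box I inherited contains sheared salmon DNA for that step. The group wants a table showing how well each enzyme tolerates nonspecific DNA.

Each product peak records whatever the enzyme managed to cut while also sampling the unlabeled DNA. A capillary changes only the readout, so the choice of background still matters.

That means I cannot carry over 0.6 mg/mL. Sheared genomic DNA can be much more inhibitory than the same weight of plasmid. I could fill a plate with blank SpG and SpRY product traces, while wild-type rises promptly and stalls with most substrate intact.

My first plates will cross each DNA with all three enzymes at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL. Ribonucleoprotein goes in last, and quenches will span ten seconds to two hours.

I need product area divided by product plus substrate area. Scaling to the final well would make a stalled reaction look healthy. I will fit Y = A(1 − exp(−kt)) with A floating, adding another phase if it is resolved.

The table gets columns for DNA type, dose, amplitude and rate, using a dose where all three enzymes give peaks. Missing peaks go in as detection limits. Since the mechanism is uncertain, I will also check a second guide.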